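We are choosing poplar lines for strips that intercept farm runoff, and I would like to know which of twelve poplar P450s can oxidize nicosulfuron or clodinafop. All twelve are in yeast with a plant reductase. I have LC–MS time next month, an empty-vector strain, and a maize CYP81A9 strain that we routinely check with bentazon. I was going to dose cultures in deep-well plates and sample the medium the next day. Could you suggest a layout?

The usual screen puts every compound through one assay with one convenient control, and its flaw is that an assay can work for one herbicide while missing another. Cultures that hydroxylate bentazon may show nothing with nicosulfuron even though their microsomes oxidize it, probably because uptake is poor. Clodinafop can behave the opposite way. Neither cause is established, and poplar enzymes may differ, so divide the work by substrate and check it with controls.

1. Start nicosulfuron in microsomes. Induce dense cultures, lyse them cold with beads, clear at 10,000 × g, and collect membranes at 100,000 × g.

2. Combine 250 µg of membrane protein with 200 µM herbicide in 100 µL of 50 mM Tris-HCl, pH 7.5. Keep the herbicide high because binding may be weak. Add NADPH to 1 mM and hold at 28 °C for 20 minutes, or up to 120 for faint activity.

3. Give your CYP81A9 control nicosulfuron. Until it yields product from that compound, the poplar blanks cannot be interpreted. Also run empty-vector membranes and tubes lacking NADPH.

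4. Quench with 100 µL of acetonitrile:hydrochloric acid (99:1), spin, and inject 5 µL without delay, because acid hydrolyzes sulfonylureas. Follow positive ions at m/z 411 for parent and 427 for product. A hit must depend on NADPH, exceed background, and pass accurate-mass and fragmentation checks.

5. Use your plates for clodinafop. Dose induced cultures for 24 hours and compare their supernatants with those of dosed empty-vector wells, watching for small oxidation peaks. Add a known clodinafop oxidizer if you can get one, and otherwise mark blanks as unvalidated.

You may try clodinafop on spare microsomes too, but without a working clodinafop control there, every negative still needs the plate test, even for well-expressed clones. The plates will identify enzymes that turn it over, but will not give specific activities.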